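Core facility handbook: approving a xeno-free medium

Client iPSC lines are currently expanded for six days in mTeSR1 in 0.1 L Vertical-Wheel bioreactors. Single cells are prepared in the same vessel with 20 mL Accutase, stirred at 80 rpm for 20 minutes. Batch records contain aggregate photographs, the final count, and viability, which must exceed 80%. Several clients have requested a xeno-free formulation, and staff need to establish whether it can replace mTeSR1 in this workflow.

Approval depends chiefly on harvest efficiency. The viability specification describes only cells that reach the counter, so a batch can meet it after half its cells have lysed or stuck in DNA strands.

1. Seed a nonessential vessel in the candidate medium beside an mTeSR1 control. This keeps client stocks out of danger.
2. Before settling, remove 3 mL while mixing at 40–60 rpm, and record the volume left. All aggregates must be suspended for the sample to represent the vessel.
3. Pellet the sample and incubate in 1 mL Accutase at 37°C for 20 minutes, flicking at five-minute intervals and triturating only at the finish. This matches the vessel's enzyme time without its stirring.
4. Average triplicate counts and divide by three, because the sample was concentrated threefold. The result is the pre-harvest density.
5. Harvest and inspect the vessel. Uniform turbidity indicates success, whereas stringy material, residual aggregates, or clear liquid suggests loss.
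6. Enter efficiency as 100% × (harvest density × resuspension volume) / (pre-harvest density × volume left) at every harvest. This separates cells lost from cells never grown.
7. Investigate values below the limit established from replicate mTeSR1 harvests, whatever the viability. A large deficit against the tube points first to shear, since both had equal digestion and low-volume, high-speed mixing is harsh. Cutting enzyme time alone may therefore fail, and extending it to clear clumps may destroy more cells.
8. For a failing medium, compare reduced speed, gentle external dissociation, and a range of Pluronic concentrations during growth. Keep production in mTeSR1, because neither these remedies nor the shear mechanism has been confirmed.
9. Approve only after at least three consecutive vessel-to-vessel passages with the intended harvest show stable efficiency, expansion, and morphology. Plot log cumulative expansion against time and require a straight rise, because decline can appear late.

Evidence for this problem is limited. A failure applies to the line and conditions tested, and does not rule out the medium with adaptation, extra feeding, gentler passaging, or static culture.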